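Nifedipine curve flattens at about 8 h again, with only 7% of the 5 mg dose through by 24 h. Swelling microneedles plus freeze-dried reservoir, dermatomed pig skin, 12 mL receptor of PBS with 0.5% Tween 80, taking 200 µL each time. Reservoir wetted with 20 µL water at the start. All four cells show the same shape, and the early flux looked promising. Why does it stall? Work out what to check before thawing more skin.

My best bet is lost sink conditions. You have 350 µg in 12 mL, about 29 µg/mL, plausibly near saturation, and 200 µL samples barely refresh it. Shake excess nifedipine in your medium for 24 to 48 h at run temperature, filter and assay. If solubility is below roughly 150 µg/mL, add more solubiliser or replace most of the receptor at each sampling.

Next, the reservoir may be drying or crystallising. Run a patch through Parafilm over fresh medium and inspect it at 8 h. If rewetting restarts release, add more water and occlude. Crystals call for a precipitation inhibitor such as HPMC.

Nifedipine also degrades quickly in light, so check your chromatograms for growing extra peaks, and wrap cells and vials in foil.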